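A yeast geneticist would ordinarily take an empty two-hybrid plate to mean that two proteins do not bind. But the test converts binding into growth, and a rapidly degraded partner probably stays too scarce to sustain that. Any assay with such an added hurdle can report real activity as absent.

Exercise

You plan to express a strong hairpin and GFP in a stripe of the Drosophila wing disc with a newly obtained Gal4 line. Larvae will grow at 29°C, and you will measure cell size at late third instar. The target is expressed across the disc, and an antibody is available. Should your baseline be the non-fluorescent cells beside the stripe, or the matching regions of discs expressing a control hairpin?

Solution

The first option treats lack of signal as lack of action, although the signal has its own hurdle to clear. Fluorescence stands in for Gal4 activity as growth does for binding. If dark neighbours are partly silenced, the size difference may shrink and a real requirement be missed.

Gal4 can cause knockdown beyond its visible GFP, probably because little hairpin is needed. In the ovary, c587 depletes unlabelled cap cells even after rearing at 18°C. For your line this is only a suspicion, so choose the separate control discs. Stain both genotypes for the target after growth at 29°C, and compare matching regions inside and outside the stripe. Unaffected neighbours should stain as brightly as their counterparts in controls.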